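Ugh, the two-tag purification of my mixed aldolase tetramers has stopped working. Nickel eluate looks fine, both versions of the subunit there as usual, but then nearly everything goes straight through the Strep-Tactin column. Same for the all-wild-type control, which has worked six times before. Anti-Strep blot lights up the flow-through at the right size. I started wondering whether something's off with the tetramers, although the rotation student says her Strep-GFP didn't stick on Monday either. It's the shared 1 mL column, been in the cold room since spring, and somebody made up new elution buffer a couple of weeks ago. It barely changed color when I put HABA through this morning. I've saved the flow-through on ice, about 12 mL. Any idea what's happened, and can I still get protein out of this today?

The column is almost certainly the problem, and your protein should be recoverable today. Strep-GFP failed too, your tag is present, and working Strep-Tactin turns distinctly red with HABA.

- Most likely, the new elution buffer contains biotin instead of desthiobiotin, which blocks ordinary Strep-Tactin essentially for good. Ask which bottle was used.
- Otherwise, the resin has fouled or aged. Try the manufacturer's NaOH wash, re-equilibrate immediately and repeat the HABA test. If it stays pale, replace it.

For today:

- Borrow a fresh column or 1 mL of loose resin, and equilibrate in 100 mM Tris pH 8, 150 mM NaCl.
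- Spin the flow-through, check that its pH is at least 7.5, and load slowly or batch bind for 30 minutes in the cold.
- Wash with five column volumes and elute in six 0.5 mL fractions with your own fresh 2.5 mM desthiobiotin. If you borrow Strep-Tactin XT, use 50 mM biotin.

Save the new flow-through until you've run a gel. If there's no resin to be had, the protein should keep overnight on ice; for longer, snap freeze it with 10% glycerol. Keeping it cold and near pH 8 also helps limit subunit exchange. Meanwhile, take that elution buffer off the shelf before it reaches another column.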